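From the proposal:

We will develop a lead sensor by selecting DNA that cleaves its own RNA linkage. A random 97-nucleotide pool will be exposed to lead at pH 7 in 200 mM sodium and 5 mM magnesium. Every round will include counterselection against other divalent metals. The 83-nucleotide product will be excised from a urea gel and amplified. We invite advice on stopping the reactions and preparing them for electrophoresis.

Reviewer's comment: Most readers will worry about responses to the wrong metal, but your counterselection addresses that.

My concern is that survival depends wholly on reaching one place in a gel. Wherever a single property defines the target, other species sharing it are added to the total. Blots of the cell-death protein gasdermin D can overstate activation because two fragments run nearly together, although only one matches the pore-forming piece.

Your slice could admit full-length strands whose compact shape makes up for their length. Apparent cleavage would be too high, and you could finish with a pool that yields a handsome band but no cleavage-based sensor. Metal dependence wouldn't reassure me, since folding depends on ions too.

Please specify a workup that keeps salt out of the loading buffer. Otherwise, some guanine-rich strands fold within minutes of cooling and accompany the product through 7 M urea. Stop with EDTA at twice the total divalent metal, ethanol-precipitate, and wash with 70% ethanol. Dissolve in urea and EDTA without added salt, heat at 90 °C for five minutes, and load immediately. As soon as a band emerges, require evidence of both fragments, ideally with separate labels flanking the cleavage site, before building any sensor.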